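Anyone tracking immune cells would expect matching the attractant inside and outside a collagen droplet to abolish directed movement. I read that cells can head outward anyway, possibly because collagen captures attractant, so subtracting this control undercounts migration. More generally, a blank that mimics the response hides small successes.

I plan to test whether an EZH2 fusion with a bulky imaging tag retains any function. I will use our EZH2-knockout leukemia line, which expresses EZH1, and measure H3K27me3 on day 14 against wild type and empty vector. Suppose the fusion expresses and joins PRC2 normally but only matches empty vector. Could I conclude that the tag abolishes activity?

My blank might also be responding by itself, which would hide an equally large response from the fusion. Empty vector is my uniform droplet, and its drift is methylation probably sustained by EZH1. I could abandon a partly functional fusion.

Omitting attractant gives the migration assay a baseline, but omitting EZH2 is what drives EZH1 protein up. Adding EZH2 back, functional or otherwise, brings it down. So my zero should be a catalytically dead rescue. I will make the same fusion with Y731F, match expression, check assembly and blot EZH1. Then I will judge the tag by 100 × (fusion − dead)/(wild type − dead) in each replicate.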